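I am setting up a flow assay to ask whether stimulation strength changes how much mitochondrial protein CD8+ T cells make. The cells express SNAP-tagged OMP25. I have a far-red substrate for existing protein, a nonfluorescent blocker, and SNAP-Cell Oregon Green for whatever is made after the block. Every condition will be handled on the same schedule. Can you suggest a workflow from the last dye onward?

Most protocols finish with about 30 minutes at 37°C to release unbound dye, but activated T cells keep sending labeled mitochondria to lysosomes throughout that wait. Cells that clear them quickly then look like poor producers. A shared schedule cannot fix this, because cells lose signal at different rates.

Stain with 5 µM Oregon Green for 30 minutes at 37°C, then wash two or three times in cold buffer, spinning for five minutes at 4°C. Put the tubes on ice and acquire at once. Compare stimulation conditions using this reading, after subtracting the tag-negative median. If tagged cells do not clearly exceed both tag-negative and freshly blocked cells, wash more or use less dye.

Measure loss separately. Straight after labeling, give parallel aliquots 20 nM bafilomycin A or vehicle and warm them for 30, 60 and 120 minutes. Divide each background-corrected median by its starting value to get retention. A decline that bafilomycin slows points to lysosomal clearance, although the drug may not prevent all loss.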